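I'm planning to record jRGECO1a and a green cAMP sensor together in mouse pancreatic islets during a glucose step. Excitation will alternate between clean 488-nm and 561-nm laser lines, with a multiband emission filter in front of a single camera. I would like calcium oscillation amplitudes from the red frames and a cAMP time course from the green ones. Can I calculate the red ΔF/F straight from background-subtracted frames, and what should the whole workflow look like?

Behind a multiband filter, a frame contains light from every fluorophore that its source excites. Red frames are therefore clean as long as the yellow-green source leaves the green sensor essentially dark. That comes into question with some 565-nm LEDs, whose secondary peak near 425 nm can pass the excitation filter and might light up the green sensor. Your source is a clean 561-nm line, which carries no violet, and green indicators barely absorb at that wavelength. You need neither a 450-nm longpass nor any unmixing of the red frames.

Blue light does excite red proteins directly, so the cAMP channel gets the ordinary crosstalk calibration.

1. Settle on laser powers and exposures. The red sensor's contribution to the green frames grows with the ratio of 488-nm to 561-nm energy, where energy is power times exposure.
2. At those settings, image purified mApple, a relative of your red sensor, and a buffer blank with each laser.
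3. Subtract the blanks, then divide the protein's 488-nm signal by its 561-nm signal. Call this ratio C.
4. Record the islets and subtract background from both channels.
5. Compare C × F561 with the green signal. If it is appreciable, use F488(corrected) = F488 − C × F561 before calculating green ΔF/F. If it is small, leave the green trace alone, since subtracting adds noise.
6. If you did subtract, inspect the cross-correlation between channels. A negative dip at zero lag suggests that you removed too much and should revisit C.
7. For calcium, take F0 from the period before the glucose step and calculate (F561 − F0)/F0. Read your oscillation amplitudes straight from that trace, just as you proposed.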